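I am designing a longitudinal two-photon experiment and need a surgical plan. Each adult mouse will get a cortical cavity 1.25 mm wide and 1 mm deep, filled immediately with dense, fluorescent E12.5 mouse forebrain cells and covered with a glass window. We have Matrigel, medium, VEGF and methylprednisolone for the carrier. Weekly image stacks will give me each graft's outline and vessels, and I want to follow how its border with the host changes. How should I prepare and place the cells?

Build the plan around a carrier of 1 part Matrigel to 4 parts medium. You might expect a stiffer gel to make a better imaging preparation, but in cavities like yours, 1:2 and 1:3 often leave gaps at the very border you want to watch. Graft size is more repeatable at 1:4, and greater than at 1:3 or 1:5. That is known for small, fresh mouse cortical cavities, so expect it under your window and confirm it in a pilot.

1. Prepare the 1:4 carrier cold, including your VEGF and methylprednisolone, and resuspend at about 500,000 cells/µL.
2. Wait until the cavity has stopped bleeding, then fill it. Yours holds 1.23 µL.
3. Add around 0.5 µL more as the surrounding cortex draws off fluid.
4. Leave 10–30 minutes for gelling before you seal the window. Judge setting from the cell suspension in the cavity. If a low-protein lot remains liquid despite enough time, warmth and bleeding control, increase the Matrigel.
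5. Since laboratories do not all see the same thing, pilot this beside your normal mix in several mice each. Match lot, density, volume and handling.
6. At two weeks, score area, gaps and size variation blind, and compare vessel density with the opposite hemisphere. Use sections to see the full depth. If both groups have gaps, revisit bleeding, top-off and delivery temperature.

Apart from the ratio, these amounts and times are serviceable choices and not proven optima. The pilot will tell you which mix fills better, but it cannot separate gel softness from evenness of delivery as the cause.

For your vessel channel, expect roughly half the density of intact cortex at four weeks, even with good fill. If vessels become the priority, include 1:5, which may do better, though that advantage is unconfirmed. For border imaging, commit to 1:4 unless your normal mix performs at least as well.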